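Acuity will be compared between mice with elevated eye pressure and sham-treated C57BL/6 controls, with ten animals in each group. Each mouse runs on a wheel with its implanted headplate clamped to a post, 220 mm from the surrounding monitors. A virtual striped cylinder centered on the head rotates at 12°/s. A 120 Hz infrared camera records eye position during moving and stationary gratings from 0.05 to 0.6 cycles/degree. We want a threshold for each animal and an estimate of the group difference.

The standard optokinetic analysis is appropriate. Extra care with centering is needed when a cylinder follows a freely moving head, because rapid shifts can appear to loom and provoke movements that shift it again. Here the headplate is clamped, so the center never moves and that loop cannot form. No slowing or tuning of the center is required.

1. Measure the midpoint between the eyes after mounting, and enter it as the cylinder center for the whole session. Verify the angular stripe width from that position, and use the same luminance and contrast throughout.
2. Habituate each mouse to the wheel, and calibrate pupil displacement in degrees of eye rotation. Present spatial frequencies in random order, with both rotation directions and interleaved stationary trials.
3. Differentiate eye angle to obtain velocity. Remove blinks, lost frames and fast resetting movements using criteria set in advance, with the analyst masked to group.
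4. Calculate gain for each trial as mean slow-phase eye velocity divided by stimulus velocity. Score stationary trials against the same stimulus trace, and subtract that value to account for spontaneous drift.
5. Average the corrected gains at each spatial frequency for each mouse. Fit the falling side with g(f) = A/(1 + exp((f − f50)/s)), where f is spatial frequency, A is the upper plateau and s sets the width of the decline. Report f50, the half-maximum point, as acuity.
6. Inspect each fit to confirm that the tested frequencies bracket the decline. Report animals with no measurable response separately, without forcing a threshold.
7. Compare groups using Welch's t-test, with one threshold per mouse, and give the mean difference with its 95% confidence interval.

If control responses are unexpectedly weak, check eye calibration, corneal clarity and alertness before interpreting the comparison.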